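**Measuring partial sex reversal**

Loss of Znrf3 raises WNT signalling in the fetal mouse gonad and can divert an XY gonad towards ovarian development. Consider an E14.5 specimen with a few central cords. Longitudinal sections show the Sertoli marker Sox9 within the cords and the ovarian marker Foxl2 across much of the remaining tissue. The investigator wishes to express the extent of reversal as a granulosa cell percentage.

More than one cell type contributes to this Foxl2 signal. Supporting-like cells, which express Pax8 and ordinarily lie near the rete, become abundant and feminised in the mutant. They also appear to occupy the poles. A count of Foxl2-positive, Sox9-negative nuclei thus exaggerates granulosa differentiation even when the rete and interstitium are omitted.

The investigator should label Pax8, Foxl2 and Sox9 in one section, with Nr5a1 to outline somatic tissue. Supporting-like cells with the most Foxl2 carry the least Pax8, so discarding only bright nuclei leaves the misleading ones behind. Any signal above negative-control background should register.

Foxl2 cells with neither Pax8 nor Sox9 are termed candidates. Their frequency, 100 × candidates / gonadal somatic cells, is compared with that of all Foxl2-positive, Sox9-negative cells to show how ambiguous the count is.

This scheme awaits validation, and no known marker distinguishes the populations cleanly. Firm proportions require single-cell RNA sequencing of individual gonads, clustered with stage- and strain-matched ovaries and testes. Evidence for the expansion is confined to one mutant on C57BL/6J, and it may matter less in complete reversal.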